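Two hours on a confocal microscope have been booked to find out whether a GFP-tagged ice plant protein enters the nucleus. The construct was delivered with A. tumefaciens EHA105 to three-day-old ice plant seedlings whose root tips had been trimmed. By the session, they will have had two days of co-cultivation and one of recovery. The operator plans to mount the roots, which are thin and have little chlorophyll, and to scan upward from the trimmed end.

**Question 1. Where is the microscope time best spent?**

It is best spent on cotyledons. EHA105 drives transient expression mainly in that organ in young ice plants, while roots are negative by GUS staining. The operator should detach and mount cotyledons from several seedlings, with empty-vector cotyledons to establish background fluorescence. Many fields may need scanning, since a positive seedling can have few expressing cells. Dark roots would say nothing about the protein's location.

**Question 2. Was trimming the roots pointless, then?**

No, trimming increases the proportion of seedlings that express. It simply does not mark the place to look. Wound compounds may stimulate the bacteria while tissue susceptibility decides where expression occurs, although that explanation is untested.

**Question 3. How can a failed delivery be told from a faulty fusion?**

Infect companion seedlings with intron-containing GUS under the same promoter and stain them whole. This also checks the organ pattern, for which evidence is thin. Blue cotyledons alongside absent GFP point toward the fusion or imaging settings. No staining points toward delivery or the promoter.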